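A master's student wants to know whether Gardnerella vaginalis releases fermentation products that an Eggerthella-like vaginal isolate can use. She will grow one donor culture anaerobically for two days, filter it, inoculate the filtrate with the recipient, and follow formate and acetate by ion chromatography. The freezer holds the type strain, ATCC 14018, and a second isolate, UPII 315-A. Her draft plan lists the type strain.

Use UPII 315-A, after confirming that your stock secretes both acids.

**Why change the donor?** ATCC 14018 has a premature stop codon in its pyruvate formate-lyase gene, which probably explains why it releases no detectable formate. UPII 315-A, like other Gardnerella, does release it.

**What would the draft plan miss?** The recipient consumes formate, so a real feeding relationship could appear absent.

**How should any representative be picked?** Inspect that exact strain's pathway genes for breaks, and measure its products against uninoculated medium. Let type status decide only between strains that pass.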